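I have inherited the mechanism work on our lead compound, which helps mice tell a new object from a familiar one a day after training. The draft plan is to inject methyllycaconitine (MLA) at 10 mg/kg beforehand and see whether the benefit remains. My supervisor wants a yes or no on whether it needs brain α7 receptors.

My first instinct was to call this a strong test, but I was wrong. That dose may occupy only around 15% of brain α7 receptors, so the benefit could remain even if it depends entirely on them. I need to pick the blocker by brain occupancy. I'll try subcutaneous NS-6740 at 10 mg/kg, which should approach saturation, ten minutes before a low, reliably effective dose of our lead. Occupancy data are sparse and other labs' MLA results are mixed, so I'll first check how much each blocker reduces specific forebrain radioligand binding in spare mice on our schedule.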